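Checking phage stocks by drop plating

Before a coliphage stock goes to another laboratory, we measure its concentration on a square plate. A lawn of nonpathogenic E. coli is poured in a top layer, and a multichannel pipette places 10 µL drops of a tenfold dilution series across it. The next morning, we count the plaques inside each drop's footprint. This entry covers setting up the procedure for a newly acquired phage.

Most people reach for 0.7% agar, or dilute agarose, to get a firm spotting surface. However, 0.5–0.75% overlays can understate titers severalfold, and agarose can give fewer plaques than equally dilute agar, half as wide or smaller.

1. Begin with 0.3% ordinary agar on a 1.5% base, because phage probably spread more freely through weaker gels.
2. Pour 0.2% and 0.5% lawns too, since this guidance is not well established across phages or for drops.
3. Set plates level for 30 minutes around 20 °C, longer for 0.2%. Let drops absorb and incubate lid-up to prevent running.
4. Spot identical dilutions in duplicate in three independent runs, keeping host density, layer volume and incubation unchanged to isolate the gel's effect.
5. Calculate PFU/mL as plaques ÷ (0.01 × dilution). Use whole plates if plaques merge, since merging loses counts.
6. Find where log titers stop rising with softness, which marks your best recovery. Choose the softest stable, countable layer there.
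7. Keep that recipe, because titers from different gels are not directly comparable.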